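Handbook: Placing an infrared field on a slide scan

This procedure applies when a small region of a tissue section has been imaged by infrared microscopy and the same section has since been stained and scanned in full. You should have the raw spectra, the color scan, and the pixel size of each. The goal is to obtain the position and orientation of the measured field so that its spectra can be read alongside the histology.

These image pairs arise because infrared acquisition is slow and covers selected fields, while a scanner captures everything, including large areas of glass. That glass misleads plain mutual information (MI), which counts a tissue cluster lying on glass as agreement. Windows mixing glass and tissue can outscore the correct one, even with a separate background class, so we penalize tissue–background pairings explicitly.

1. Assign label 0 to infrared pixels with low integrated absorbance. Use raw spectra, because scattering correction normalizes them and makes empty pixels appear to absorb.

2. Estimate the scan's glass color, subtract it in optical density space, and assign label 0 to near-white pixels. This gives that label the same meaning in both images.

3. Match the pixel sizes and cluster the foreground by k-means, initially with eight spectral and ten stain clusters, so that labels can be compared pixel by pixel.

4. At every placement, compute MI from the joint label frequencies, including label 0. Record b, the fraction of pixels that are background in both images, and m, the fraction that are background in only one.

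5. Maximize restricted mutual information, RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b), with MI in bits and α = 0.25. The last term is zero when b = 0. This is the essential step, since it charges up to 0.42m bits for mismatches while letting tissue clusters pair freely.

6. If rotation or scaling makes the search slow, score a coarse grid and repeatedly halve its spacing around high scorers, leaving the images unchanged. Take the initial spacings from the peak widths of the field registered against itself, so that the grid does not skip the peak.

7. Confirm that internal structures align, m is small, and the location withstands other cluster counts and α from 0.2 to 0.4. Every search returns a winner, even a wrong one.

If infrared background cannot be identified, the penalty merely discourages landing on glass, so examine fields with holes closely. Serial sections and nonlinear deformation are untested.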